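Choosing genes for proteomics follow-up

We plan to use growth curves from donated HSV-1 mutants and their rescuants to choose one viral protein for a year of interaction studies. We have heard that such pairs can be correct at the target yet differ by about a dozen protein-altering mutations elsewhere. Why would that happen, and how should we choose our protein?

Gradual divergence is one possibility, since passage adds mutations and plaque purification fixes variants. A stock mix-up is another. Sequencing reveals the differences either way.

1. Sequence the whole genome of every assayed stock, because target checks miss background changes.
2. Align each pair to one reference and list unshared variants, because these might explain a growth defect and misdirect the project.
3. Shortlist a protein only when its pair shares essentially all near-fixed variants outside the edit, or independent, sequenced mutants reproduce the defect, since either ties the defect to the gene. Choose from that shortlist.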